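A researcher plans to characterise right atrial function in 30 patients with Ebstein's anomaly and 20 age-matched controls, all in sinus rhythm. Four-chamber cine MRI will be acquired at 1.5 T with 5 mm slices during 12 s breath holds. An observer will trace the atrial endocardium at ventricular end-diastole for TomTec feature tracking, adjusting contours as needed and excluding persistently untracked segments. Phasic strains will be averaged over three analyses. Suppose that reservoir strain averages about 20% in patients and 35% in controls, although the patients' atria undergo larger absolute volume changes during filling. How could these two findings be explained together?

Let's draw two atria, one normal and one greatly dilated. Longitudinal reservoir strain is the wall's lengthening divided by its starting length, whereas volume change is measured in millilitres. A large chamber can therefore take in more blood while stretching proportionally less.

We can put rough numbers on this by treating both chambers as expanding uniformly, so that volume follows length cubed. A 35% strain increases volume by about 146%, and a 20% strain by about 73%. A control atrium starting at 30 mL gains roughly 44 mL, while a patient's atrium starting at 120 mL gains roughly 87 mL. Real atria expand unevenly, but the patient's only needs to start at more than about twice the control volume, which is quite plausible in Ebstein's anomaly.

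Could the tracing have produced the gap? Contour adjustments and segment exclusions involve judgement, and averaging three analyses won't remove one observer's consistent bias. However, we would expect those differences to amount to a few strain points, and we need a systematic 15. We should also consider the displaced tricuspid leaflets, since following them would put atrialised ventricle inside our contour. That could matter more, but the true atrioventricular groove is generally identifiable on cine images, and anchoring the contour there avoids it. Neither is a likely explanation for this result.

So we can accept both findings as compatible. The patients' atria most likely start much larger and receive tricuspid regurgitation on top of venous return during systole, giving a large absolute volume change with a small fractional stretch. Reduced annular descent and a stiffer, already stretched wall may lower strain further, so we cannot attribute it solely to atrial muscle disease. If we divide each volume change by maximum atrial volume, we should find a lower total emptying fraction in the patients, in agreement with their strain.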